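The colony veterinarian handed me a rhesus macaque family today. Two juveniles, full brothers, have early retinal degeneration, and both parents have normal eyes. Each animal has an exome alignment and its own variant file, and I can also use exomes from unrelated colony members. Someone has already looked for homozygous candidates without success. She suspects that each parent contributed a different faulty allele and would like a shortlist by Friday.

My first impulse is to intersect genes carrying a father-only variant with genes carrying a mother-only variant. But that needs two parental calls to succeed. If each fails independently with probability m, I lose 1 − (1 − m)² of real pairs, roughly 2m, with no warning.

So the brothers define my list. I want every gene, retinal or otherwise, where they have two or more rare heterozygous coding or splice-region variants in common. Only then will I tag each variant as paternal, maternal, both or neither, and move the paternal-plus-maternal pairs up.

The "neither" tags deserve my time, since the same mutation would hardly arise twice. They could mean a missed call, an artifact or a mosaic parent. I'll open all four alignments at each, regardless of genotype quality, watching for repeats. Parental reads that match the sons' support inheritance, the same signal throughout unrelated animals suggests an artifact, and low depth settles nothing.

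I don't know how common these misses are here, so I'll tally them inside and outside repeats. Whatever survives goes for Sanger sequencing in all four monkeys.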